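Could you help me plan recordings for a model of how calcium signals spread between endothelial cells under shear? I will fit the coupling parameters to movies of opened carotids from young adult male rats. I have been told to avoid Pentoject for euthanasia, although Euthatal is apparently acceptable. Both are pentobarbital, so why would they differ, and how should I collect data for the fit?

The reason is unsettled, but the effect is clear. In opened rat carotids, Pentoject almost abolishes flow-evoked Ca²⁺ activity, whereas Euthatal at the same 200 mg/kg intraperitoneal dose preserves it. Acetylcholine responses survive Pentoject, so you could accept the tissue as healthy and then fit its silence as weak coupling or low shear sensitivity.

One explanation is that an ingredient of Pentoject, perhaps an excipient, stops flow from releasing endothelial acetylcholine. Adding acetylcholine yourself would bypass that block. Another is that pentobarbital itself inhibits the response and the brands leave different amounts in the artery, in which case Euthatal might fail with a different dose, route or timing. CO₂ avoids the problem under both explanations.

Keep any Pentoject movies out of the fit, however well the arteries were washed. Kill your rats by approved CO₂ overdose, use fresh saline with 2 mM pyruvate, and image at 10 Hz during flow at 1.5 ml/min. Repeat after 20 minutes, finish with 100 nM acetylcholine, and fit the model to preparations that respond to both stimuli.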